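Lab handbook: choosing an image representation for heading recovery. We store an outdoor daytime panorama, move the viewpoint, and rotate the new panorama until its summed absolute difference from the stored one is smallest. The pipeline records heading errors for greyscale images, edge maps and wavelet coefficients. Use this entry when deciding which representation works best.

1. Set sky pixels to zero in both greyscale views, keeping other intensities. Bright sky probably makes matching follow nearby silhouettes, which shift most. Edges and wavelet details already discard uniform sky.
2. Confirm that zeroing reduces sky-to-terrain contrast, since that is its purpose.
3. Credit an encoding only if it beats these adjusted pixels. At 1°/px, pixels can rise from roughly last to matching edges and passing wavelets.
4. Compare 0.5, 1, 2 and 4°/px yourself, because the evidence is limited. Expect wavelet gains from fine detail, which smoothing destroys.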